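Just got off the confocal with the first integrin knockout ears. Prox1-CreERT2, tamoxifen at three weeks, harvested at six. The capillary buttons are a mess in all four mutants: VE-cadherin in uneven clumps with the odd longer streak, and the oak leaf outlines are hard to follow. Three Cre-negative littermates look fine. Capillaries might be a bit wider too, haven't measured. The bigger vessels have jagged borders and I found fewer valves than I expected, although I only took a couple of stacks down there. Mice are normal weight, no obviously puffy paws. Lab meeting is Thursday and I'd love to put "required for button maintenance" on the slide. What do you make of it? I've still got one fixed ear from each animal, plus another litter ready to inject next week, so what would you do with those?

It looks like a real phenotype, but for Thursday I'd write "abnormal capillary junctions after postnatal deletion". Your collectors look affected too, and badly damaged collectors can secondarily disorganize buttons in capillaries draining into them. Buttons are also still maturing at three weeks, so you could be disrupting formation. Two stacks can't establish valve loss. Measure width and score buttons, zippers and disrupted junctions blind, per mouse.

Split the remaining ears into leaflets. Stain one for VE-cadherin, LYVE1 and your integrin to check deletion and collector junctions, and the other for PROX1, CD31 and smooth muscle actin, tiling to count valves per millimetre.

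I'd hold the next litter until eight weeks, including tamoxifen-treated Cre-negatives and ideally Cre-only controls. Check tracer drainage and harvest three weeks after dosing, plus at one week if numbers allow, to see whether collectors fail first. The same defect in adults supports "maintenance", but a direct role needs sparse or capillary-restricted deletion with healthy collectors. Normal buttons despite good protein loss could mean a role in maturation or milder collector damage.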